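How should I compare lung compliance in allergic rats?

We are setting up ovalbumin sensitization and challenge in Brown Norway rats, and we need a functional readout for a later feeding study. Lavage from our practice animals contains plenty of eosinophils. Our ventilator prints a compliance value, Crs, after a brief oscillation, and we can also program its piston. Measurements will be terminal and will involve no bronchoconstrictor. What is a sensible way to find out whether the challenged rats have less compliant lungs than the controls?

**Best answer**

Most people would compare Crs between groups, but that samples only small volume changes and can miss a large deficit. In mice exposed to house dust mite, expect compliance to look roughly 3% lower by oscillometry and 6% lower by partial pressure–volume loops, yet about 35% lower by full-range loops from degassed lungs.

Both kinds of loop reach 40 cmH₂O, so simply inflating harder will not solve this. Degassing probably matters because it gives every lung the same starting air volume, which a shared starting pressure cannot guarantee.

The evidence is limited to female BALB/c mice in one laboratory and may not carry over to your rats. Check by collecting all three measurements in a few challenged and control animals, one to three days after the final challenge. These are mouse settings, so confirm suitable pressures, timings and piston capacity first.

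1. Record Crs and partial loops before anything else, since the animal will not survive degassing.
2. Maintain deep anesthesia, give pure oxygen for about five minutes, and close the airway for about five more while the gas is absorbed.
3. Inflate slowly to 40 cmH₂O. The volume delivered is total lung capacity.
4. Deflate to −10 cmH₂O. What remains is residual volume, and subtracting it from total capacity gives vital capacity.
5. Calculate C = ΔV/ΔP on the straight portion of the deflation curve, around 3–7 cmH₂O, keeping one window for all rats. Also express the deflation volume at 10 cmH₂O as a percentage of total capacity.
6. Inspect each trace for leaks or incomplete degassing.

Size the feeding study with n ≈ 16[SD/(fΔ)]² per group, using your pilot's standard deviation SD, its deficit Δ, and the fraction f that the diet might reverse. Whatever the pilot shows, unchanged Crs alone cannot establish normal compliance.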